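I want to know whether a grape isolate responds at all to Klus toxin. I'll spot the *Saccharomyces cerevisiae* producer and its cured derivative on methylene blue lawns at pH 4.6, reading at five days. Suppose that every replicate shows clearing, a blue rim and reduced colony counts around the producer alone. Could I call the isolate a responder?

**Best answer:** Your readouts all follow from death or inhibition, and related tests can share a blind spot. Eye scans, for instance, can show a false gap in every slice because each misses the same polarization of light. On killer plates, all three scores can overlook a late white halo enriched in elongated cells, with no significant loss of overall viability, so a responder gets recorded as negative.

That mistake needs a negative result, however, and yours would be positive. Your isolate might also change shape, since halos can accompany killing, but finding a second response couldn't cancel the first. The cured spot already ties the effect to the toxin-encoding satellite. So yes, finish at day five as planned, and report that the isolate responds, with inhibition and death around the producer and neither around its cured derivative.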